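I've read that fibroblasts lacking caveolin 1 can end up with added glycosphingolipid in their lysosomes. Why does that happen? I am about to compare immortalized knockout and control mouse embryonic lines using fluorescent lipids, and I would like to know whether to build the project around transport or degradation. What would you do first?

Altered trafficking is a likelier cause than faulty breakdown, but the mechanism is unsettled. Caveolae might slowly ferry surplus lipid toward the Golgi. Alternatively, living without caveolin 1 for a long time might change membrane composition and delay exit from lysosomes. Neither idea has been demonstrated.

The observation itself is clear in some immortalized lines: lipid builds up in knockout late endosomes or lysosomes over hours, with no evident difference at 15 minutes. Other labs' results are mixed, so establish it in your pair first.

Apply 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours, wash, and chase for 1 hour, keeping cells at 37 °C. Image live with 20 nM LysoTracker Deep Red, and have a blinded colleague score the share of probe overlapping it in each cell. Run cold binding and 15-minute uptake alongside.

If knockouts exceed controls only after the long load, restore caveolin 1 at roughly native levels. Before crediting caveolae, see whether cavin 1 loss has the same effect. Commit to transport experiments once the late difference appears and rescue reverses it.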